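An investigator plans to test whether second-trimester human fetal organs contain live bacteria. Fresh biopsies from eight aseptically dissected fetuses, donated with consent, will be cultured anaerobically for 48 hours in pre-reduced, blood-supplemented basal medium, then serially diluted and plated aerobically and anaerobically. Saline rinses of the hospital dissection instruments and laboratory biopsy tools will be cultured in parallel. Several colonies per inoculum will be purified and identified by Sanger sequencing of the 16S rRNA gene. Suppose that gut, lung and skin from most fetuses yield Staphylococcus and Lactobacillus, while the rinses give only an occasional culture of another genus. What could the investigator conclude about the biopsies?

Enrichment culture allows even a few living cells to multiply to large numbers in 48 hours. It therefore detects viability very sensitively, while the final colony counts say little about the starting load. Sequencing the 16S rRNA gene then identifies what grew, reliably to genus level.

That sensitivity also applies to any organism introduced during culturing, and Staphylococcus is a familiar contaminant from human skin. However, the instrument rinses pass through the same medium, incubation and plating. If the medium, tools or handling were seeding most tissue cultures with Staphylococcus and Lactobacillus, those genera should also appear repeatedly in the rinses, since blood-supplemented medium can support them without any tissue. Instead, the rinses give only an occasional culture of a different genus. Background contamination is thus infrequent and of the wrong kind to explain the same two genera recurring across three organs and most of the fetuses.

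The investigator can conclude that gut, lung and skin biopsies from most of these fetuses contained viable Staphylococcus and Lactobacillus when they entered culture, and that these were capable of growth under the conditions used. The result should be reported as the number of positive fetuses for each organ and genus, alongside the rinse results. It is a finding about live bacteria in the biopsies as collected, and does not measure their abundance or establish whether they arrived before or during delivery.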